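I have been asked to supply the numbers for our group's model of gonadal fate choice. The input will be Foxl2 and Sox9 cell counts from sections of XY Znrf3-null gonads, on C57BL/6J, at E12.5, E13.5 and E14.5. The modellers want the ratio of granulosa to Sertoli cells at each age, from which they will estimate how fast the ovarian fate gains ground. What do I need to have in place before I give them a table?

Their rate depends on my numerator really being granulosa cells. At exactly these ages, the mutant has far more supporting-like cells than normal, with raised Foxl2. If I count those in, the model could read their accumulation as granulosa differentiation.

My Sox9 channel is tempting as a filter, but it is not known how many of them it would remove. I need Pax8, including the dim signal, since the most granulosa-like of these cells express it least.

So I will run Foxl2/Pax8/Sox9 RNAscope on a few mutants spanning the ages, with XX and XY controls matched for stage and strain. Once I can see weak Pax8 above the negative control, I will score what share of my would-be granulosa cells carry it. Then we can fit the model with and without that share.

Pax8 does not divide the types cleanly, so my columns will be headed as marker-defined counts. If both fits tell the same story, I will send the ordinary counts. If they disagree, I will try co-staining the whole series and send separate Pax8-positive and Pax8-negative Foxl2 columns.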